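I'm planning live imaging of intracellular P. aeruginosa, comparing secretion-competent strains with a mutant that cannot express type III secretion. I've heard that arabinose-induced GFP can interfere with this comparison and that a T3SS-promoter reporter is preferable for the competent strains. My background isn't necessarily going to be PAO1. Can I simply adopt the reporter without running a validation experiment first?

Yes. It is the default for PAO1 in corneal epithelial cells and inexpensive insurance in other backgrounds or hosts.

PAO1 carrying pBAD-GFP secretes less effector protein in broth when given arabinose. Fewer of its bacteria also show cytoplasmic spread in corneal cells than when they carry the reporter, although host killing is similar. An ExsA-null mutant stays vacuolar, so using the inducible label throughout most likely makes the strains seem closer in location than they are.

The price of the reporter is that bacteria with an inactive T3SS go unseen, possibly making spread appear more frequent. It also stays dark in the null mutant, for which pBAD-GFP with arabinose is one usable alternative.

Validation becomes necessary if you want an inducible label in the competent strains, even with less arabinose or a different construct. You would then need to show that both secretion and spread survive induction.

For your plan, go straight to the reporter in every secretion-competent strain, effectorless ones included, and say that your findings describe T3SS-expressing bacteria.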